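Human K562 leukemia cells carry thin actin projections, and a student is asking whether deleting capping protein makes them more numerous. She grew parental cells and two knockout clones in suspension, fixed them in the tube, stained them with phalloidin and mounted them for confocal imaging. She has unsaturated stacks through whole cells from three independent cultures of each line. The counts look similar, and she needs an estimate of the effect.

Each count records a cell's state at fixation, which reflects its genotype, its surroundings and random variation. Averaging reduces the random part, and subtracting a matched control leaves the genotype effect in those surroundings.

That difference can hide a capacity to make filopodia when living cells spread on a strongly adhesive coating. Knockout fibroblasts on fibronectin, for example, build stress fibers and large adhesions, and must also be tested on glass or poly-L-lysine. These K562 cells, however, were fixed while floating. They met the slide only after they could no longer respond to it, so there was no substrate adhesion to weaken, and the ordinary comparison applies.

For each independent experiment i and each clone, calculate

d(i) = mean knockout count − mean parental count.

Average the three differences. With s as their standard deviation, the 95% confidence interval is that average ± 4.30 × s/√3. If it includes zero, report no detectable increase in suspended K562 cells, and give the upper limit to show how large an increase remains plausible.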